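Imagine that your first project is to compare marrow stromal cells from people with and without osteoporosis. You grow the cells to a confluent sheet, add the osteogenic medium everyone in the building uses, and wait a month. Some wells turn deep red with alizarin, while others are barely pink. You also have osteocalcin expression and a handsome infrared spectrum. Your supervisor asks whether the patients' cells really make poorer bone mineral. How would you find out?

Begin by asking who set the phosphate dose. With the customary 10 mM β-glycerophosphate, the cells largely did. Their alkaline phosphatase cleaves it, and expression of that enzyme can differ by tens of times between people. Cleavage speeds up as cultures mature, and every feed resets the level. Free phosphate, in turn, changes osteocalcin and other markers. You have been comparing people under different treatments.

Take control of the dose. Make 0.3 M solutions of dibasic and monobasic sodium phosphate, mix about four parts to one until the pH is 7.4, and sterilize by filtration. Put one volume in a hundred into low-glucose DMEM containing 10% serum, in place of β-glycerophosphate. You have added 3 mM and now have around 4. Supplement with 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES. Apply this to confluent cells on gelatin-coated plastic for 28 days, making medium each week and changing it twice a week. For RNA, also induce some wells without the extra phosphate.

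Resist going higher. At 10 mM, sodium phosphate suppresses collagen synthesis and favors precipitation. If you use another medium, multiply total calcium by total phosphate: around 8 mM² is reasonable, whereas 20 invites trouble.

Now, is your deposit like bone? Neither redness nor that spectrum can settle it. Use Tris-buffered saline for washing and fixing, since phosphate buffers contaminate the measurement. Scrape the layer into 1 M hydrochloric acid, hold it at 37 °C for 48 hours, and centrifuge. Read calcium with o-cresolphthalein complexone and phosphate with malachite green. Give both amounts, then divide moles of calcium by moles of phosphate. Bone is about 1.63, and something near 1 is probably precipitate. Ions stuck to protein contribute, so identifying the phase takes X-ray diffraction.

Support for this recipe is limited, and not every laboratory agrees. Measure phosphate in your own spent medium to see whether it really stays level.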